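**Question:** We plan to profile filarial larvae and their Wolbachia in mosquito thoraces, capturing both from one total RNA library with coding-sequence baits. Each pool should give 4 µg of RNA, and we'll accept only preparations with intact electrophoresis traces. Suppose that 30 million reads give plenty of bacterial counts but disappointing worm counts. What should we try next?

**Best answer:** Degradation is the usual suspect, but your acceptance rule covers that.

I'd look at your reliance on one enrichment to clean up two very different targets. Purity achieved for one needn't carry over to the other, and any background that survives takes reads from the signal.

Bacterial capture can give about 90% coding reads while only 20-30% of worm-mapped reads are countable, with much of the remainder being multimapping rRNA. Scarce worms fare worst, and weakly expressed genes can appear silent. The cause is unknown and labs report mixed results, so check first. Map against all three organisms together, keep the multimappers, and measure the worm's coding and rRNA fractions.

If rRNA dominates, capture hasn't replaced poly(A) selection. Go back to your spare RNA, make poly(A)-selected libraries, and capture the worm from those, planning on about 50% coding reads. Keep total RNA libraries for Wolbachia, and try the rebuild on your least infected pool before doing the rest.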